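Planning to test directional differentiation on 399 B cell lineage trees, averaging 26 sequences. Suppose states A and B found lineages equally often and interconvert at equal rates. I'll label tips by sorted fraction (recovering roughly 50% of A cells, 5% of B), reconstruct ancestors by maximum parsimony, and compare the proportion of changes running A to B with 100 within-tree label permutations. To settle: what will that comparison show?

Let's start with the tips. Equal underlying numbers become about ten A for every B, so an average tree has roughly 24 A tips and two or three B tips. Parsimony will usually make the ancestors A, and the raw proportion of A-to-B changes will be well above half.

Could that produce a false A-to-B result? When we shuffle within trees, we keep each tree's imbalance, so the permuted trees also give mostly A-to-B changes. If switching is fast enough that relatives have nearly independent states, real and shuffled labels behave alike, and the bias cancels.

But shuffling preserves counts while destroying inheritance. Let's draw a B-founded lineage that switches only occasionally. Its A descendants are recovered ten times better and may dominate the tips, yet they sit in a few clades among B branches. Parsimony can still recover some B-to-A changes. Once we shuffle, those B tips become scattered singletons in an A background, scoring almost entirely as A to B. The A-founded trees offer little compensation, because their rare B tips score as A to B both before and after shuffling. Across 399 trees, even a modest gap could become significant.

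So we should expect a high raw A-to-B proportion that sits at or below the permutation distribution, with no significant A-to-B excess. With rapid switching, the comparison should be roughly null. With slow switching, it will tend to suggest B-to-A differentiation despite equal rates. Before interpreting that direction, we should simulate symmetric switching with these recovery fractions and use that as our null.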